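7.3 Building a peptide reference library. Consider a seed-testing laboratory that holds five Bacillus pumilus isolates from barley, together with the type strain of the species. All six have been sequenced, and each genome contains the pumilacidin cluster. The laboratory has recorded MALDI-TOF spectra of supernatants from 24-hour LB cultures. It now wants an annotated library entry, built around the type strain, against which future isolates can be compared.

A quick entry would either credit the type strain with pumilacidin it may not make or score producing isolates as negative. Type strains can lack their signature lipopeptide despite carrying its cluster, and pumilacidins stay mainly on cells.

Build one entry per strain from its own measurements, with a confirmed producer processed alongside. Grow each on LB, tryptic soy and glucose–glutamate medium, sampling between about 8 and 72 hours. Extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid, and measure supernatants separately. Acquire m/z 800–3500 in positive reflector mode with cyano-hydroxycinnamic acid matrix.

Seek pumilacidins in the surface extracts, as a 14 Da ladder around 1050–1150. Supernatants commonly show bacillibactin at 883.4, 905.4 and 921.4, which identifies no species. Verify assignments with medium blanks, adducts and fragmentation, leaving other peaks unassigned.

If the ladder never appears, although the producer works and protein fingerprinting confirms identity, enter "not detected under these conditions". Trace production remains possible. Few strains per species have been examined, so let your additional isolates show how representative the type strain is.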